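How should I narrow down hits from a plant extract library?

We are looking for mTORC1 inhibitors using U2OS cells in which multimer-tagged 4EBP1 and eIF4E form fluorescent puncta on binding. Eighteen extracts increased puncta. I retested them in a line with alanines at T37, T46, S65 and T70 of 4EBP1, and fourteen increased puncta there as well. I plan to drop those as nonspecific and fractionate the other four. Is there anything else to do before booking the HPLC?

Keep all eighteen for now. Even Torin1 can raise puncta in that 4A line, so your filter may be discarding the real inhibitors. The likely reason is that mTORC1 controls additional 4EBP1 sites, directly or indirectly.

Rebuild the counter-screen as follows.

1. Replace all serines and threonines in 4EBP1 with alanine to get constitutive puncta. Substituting alanines for the RAIP docking motif, residues 13–16, also works but is less well characterized.
2. Add a nonbinding Y54A/L59A line. An extract that produces puncta here is causing aggregation independent of binding, which an already saturated line could hide.
3. Expose these lines, wild type and 4A to vehicle or 50 nM Torin1 for roughly 12 hours. Compare cells of similar brightness, and trust the constitutive line only if it is just as punctate without the drug. Reports vary between laboratories, so see how far your own 4A moves.
4. Retest the extracts, then blot endogenous phospho-S6K and phospho-4EBP1.

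Let the blots decide what goes on the HPLC. Phosphatases also influence puncta, so images cannot establish mTORC1 inhibition by themselves.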